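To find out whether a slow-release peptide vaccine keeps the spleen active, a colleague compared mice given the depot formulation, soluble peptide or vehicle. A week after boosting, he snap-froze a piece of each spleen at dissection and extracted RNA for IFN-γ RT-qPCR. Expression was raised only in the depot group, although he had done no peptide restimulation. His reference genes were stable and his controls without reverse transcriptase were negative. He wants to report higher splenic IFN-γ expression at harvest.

His reading is sound. An IFN-γ signal without restimulation, confined to one immunization group, does deserve a second look when it comes from cultured cells. In an overnight ELISPOT, for example, a proprietary serum-free medium may stimulate cells primed by one immunogen and leave the others quiet. A response that began on the plate then looks as though it began in the mouse. Running the same cells in that medium and in base RPMI without added protein helps to separate those explanations.

This tissue was frozen at dissection. It never sat in culture medium, so no ingredient had an opportunity to induce the transcript, and a comparison of media would answer nothing.

He should proceed with the ordinary analysis. For each mouse, he should subtract the mean reference-gene Ct from the IFN-γ Ct, compare these values between groups, and present fold changes relative to vehicle with confidence intervals. His proposed wording is appropriate, because bulk RNA measures expression in the tissue without establishing which cells made it or how much protein they secreted.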